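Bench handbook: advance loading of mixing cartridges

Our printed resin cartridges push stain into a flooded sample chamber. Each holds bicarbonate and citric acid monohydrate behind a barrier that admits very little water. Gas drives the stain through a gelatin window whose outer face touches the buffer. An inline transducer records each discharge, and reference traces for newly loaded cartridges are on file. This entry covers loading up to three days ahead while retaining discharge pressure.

1. Use the monohydrate straight from its jar, with 1.2 g of bicarbonate per gram. Drying looks prudent, but it removes water that helps generate gas. The wet window apparently weakens during the added delay, and half the pressure or more may be lost.
2. Blend, load and close cartridges at 15–19% relative humidity. This limits premature reaction while leaving the charge its own water.
3. Heat-seal them in foil within the same enclosure, because trapped room air would bring moisture back.
4. Shelve them at room temperature with no drying sachet, since chilled or desiccated gelatin becomes brittle.
5. Allow extra time for discharge, because stored charges fire more slowly.
6. If fixed timing forces you to dry the acid too, shield the window while pressure builds. An enteric coating can do this only if an acidic hold precedes transfer to buffer above pH 5.5.
7. Compare traces from at least five stored and five newly loaded cartridges against the pressure you need. These conditions come from limited experience with capsules and need confirming in this housing.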